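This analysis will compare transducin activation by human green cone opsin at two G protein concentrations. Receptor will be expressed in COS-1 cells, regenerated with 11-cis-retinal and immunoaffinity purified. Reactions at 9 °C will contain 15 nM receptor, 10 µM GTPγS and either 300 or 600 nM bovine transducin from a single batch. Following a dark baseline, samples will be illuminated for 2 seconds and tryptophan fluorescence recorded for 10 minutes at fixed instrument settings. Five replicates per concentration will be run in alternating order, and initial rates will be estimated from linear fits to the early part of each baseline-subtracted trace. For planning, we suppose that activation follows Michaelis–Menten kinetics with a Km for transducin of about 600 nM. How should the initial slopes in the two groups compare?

Your kinetic assumption puts the receptor at one third of its maximum rate with 300 nM transducin and one half with 600 nM, a ratio of 1.5. Since the receptor concentration and instrument settings are fixed, the fluorescence slopes should follow those rates. The question is how well an assay developed with rod rhodopsin carries over, because it relies on an active state that lasts for minutes and a receptor whose own fluorescence barely changes during the fit.

Cone opsin loses its active state much faster, plausibly within seconds to tens of seconds even in the cold. Your traces may therefore bend early, and a long linear fit would underestimate the initial rate. However, that decay scales both groups by about the same factor over the same window, so it should largely preserve their ratio.

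Retinal release also unquenches the opsin's tryptophans, adding a rise that dark baseline subtraction will not remove. But each receptor contributes this only once, while it can activate many transducins, which are present in 20- to 40-fold excess. The added signal is also about the same in both groups, so it can only compress the difference. If it were a tenth of the true slope at 300 nM, your ratio would be 1.45, and it would need to equal that slope to bring the ratio down to 1.25. That would require very few activations per receptor, which is unlikely for a functional preparation. An illuminated reaction without GTPγS will give you an estimate of its size.

You should expect the initial slope at 600 nM to be about 1.5 times that at 300 nM, or slightly less. Fit the same short window immediately after illumination in both groups, and compare slopes in absolute fluorescence units, since dividing by each sample's starting fluorescence would distort the ratio.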